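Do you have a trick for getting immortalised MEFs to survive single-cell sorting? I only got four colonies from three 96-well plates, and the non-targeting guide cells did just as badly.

Try sorting into 50% conditioned medium with 20% FBS, since MEFs often struggle alone. Collect medium from a healthy, subconfluent culture after 24 hours, pass it through a 0.22 µm filter and mix it with fresh medium. Put 150 to 200 µl in each well, then leave the plates undisturbed for five to seven days. Allow two to three weeks before scoring.

Sorting stress is the other likely cause, as MEFs are large. Ask for a 100 or 130 µm nozzle at 20 psi or less, use a viability dye and keep the time in suspension short. Have the operator check that drops land in the centre of the wells, including at the plate corners.

Alongside the next sort, plate unsorted cells by limiting dilution at 0.5 cells per well, which would give colonies in about 40% of wells if every cell grew. If those do well, skip the sorter or use it only for bulk enrichment. If both do badly, seed 100 to 300 cells in a 10 cm dish and pick isolated colonies with cloning rings, then sequence them to check for mixed clones.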